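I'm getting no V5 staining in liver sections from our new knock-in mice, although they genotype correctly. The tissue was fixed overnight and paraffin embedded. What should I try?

My best bet is that fixation has masked the epitope. If you haven't done heat retrieval, try 20 minutes at 95 to 100 °C, comparing citrate pH 6 with Tris-EDTA pH 9. Use a V5 antibody validated for paraffin, ideally rabbit, since anti-mouse secondaries pick up endogenous IgG in liver. Try 1:100 and 1:500 overnight at 4 °C.

The next possibility is that the protein is too scarce for your detection method. Knock-ins usually express far less than transfected cells, and liver autofluorescence hides weak signal. HRP polymer with DAB, or tyramide amplification, helps with both. Quench peroxidase with 3% hydrogen peroxide for 10 minutes, and avoid biotin systems because liver is rich in biotin.

Include wild-type liver and a pellet of V5-transfected cells, fixed and embedded the same way. A blank pellet points to the protocol or antibody.

The tagged protein may also be absent, since genotyping PCR doesn't establish expression or reading frame. The quickest check is a V5 western on fresh knock-in and wild-type liver, with immunoprecipitation first if needed. If there is no band, sequence across the tag and check the transcript by RT-PCR. If there is a band but paraffin sections stay blank, switch to cryosections from liver fixed for 2 to 4 hours in 4% paraformaldehyde.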